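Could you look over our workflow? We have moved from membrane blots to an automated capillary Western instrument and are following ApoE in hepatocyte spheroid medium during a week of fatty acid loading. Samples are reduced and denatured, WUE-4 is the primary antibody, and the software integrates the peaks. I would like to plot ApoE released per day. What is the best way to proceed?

Plotting raw peak areas could mistake changing sialylation for changing release. WUE-4 underreports sialylated ApoE despite denaturation, and capillaries leave those sugars in place. Whether fatty acids alter them needs testing.

Before denaturing, prepare two equal aliquots from each day's treated and control media. Keep them at 37°C for an hour, one with neuraminidase and one with buffer only, then analyze both in the same run. Verify that additional digestion adds no area and that detection remains linear. Plot total digested ApoE area, and use digested area divided by mock area to track the bias.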